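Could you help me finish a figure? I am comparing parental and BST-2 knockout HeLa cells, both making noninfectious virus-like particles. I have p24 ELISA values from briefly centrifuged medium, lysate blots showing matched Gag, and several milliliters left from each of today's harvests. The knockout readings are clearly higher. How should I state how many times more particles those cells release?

Your readings arise from two sources, particles and free capsid protein. Because parental cells tether particles, free protein may supply most of their signal, making a roughly 20–40-fold particle difference look like only 5–8-fold. Your present ratio is therefore probably a floor.

Reports conflict, so check with today's harvests. Reserve an input aliquot of each, then ultracentrifuge equal volumes through 20% sucrose. Measure p24 in inputs, pellets and remaining liquid, confirming that the amounts balance. Plot knockout over parental pellet p24. Keep your original ratio only if similar proportions pellet from both lines.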